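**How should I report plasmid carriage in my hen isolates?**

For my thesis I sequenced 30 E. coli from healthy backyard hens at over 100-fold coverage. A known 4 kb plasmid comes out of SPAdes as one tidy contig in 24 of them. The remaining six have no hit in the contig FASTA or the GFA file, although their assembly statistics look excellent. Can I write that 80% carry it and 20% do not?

Map the reads from those six to the plasmid before calling them negative. Until then, write "at least 80%". Even an excellent SPAdes assembly can omit a whole plasmid that was sequenced perfectly well. Your FASTA and GFA share one simplification process, so their agreement adds little, and neither your depth nor your 24 successes excludes the problem.

Use trimmed reads, and include the isolate's own contigs in the index so that common sequences are flagged as ambiguous. Work out what proportion of the plasmid is covered, then divide median plasmid depth by median chromosome depth. No thresholds have been established for this, so compare with your definite carriers and a negative control.

Essentially end-to-end coverage at a carrier's depth is a positive. A covered transposon is not enough, and very shallow coverage may indicate contamination or rare carrier cells. Search a plasmidSPAdes reassembly too, although it can miss plasmids whose depth matches the chromosome's. If doubt remains, run PCR on the DNA you submitted.

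Describe whatever stays blank as "not detected in the reads", which allows for loss at the bench.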